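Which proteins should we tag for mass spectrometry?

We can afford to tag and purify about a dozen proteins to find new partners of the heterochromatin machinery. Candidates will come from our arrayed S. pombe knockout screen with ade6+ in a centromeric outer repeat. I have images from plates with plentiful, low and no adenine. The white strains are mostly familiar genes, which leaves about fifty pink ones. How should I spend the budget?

Best answer: Rebuild the candidate pool from your adenine-free images first. Assign four colony-size classes, from strong growth down to wild type, and retain everything in the upper two, without requiring or reserving room for pinkness. Colour handles severe defects well, but your new baits will probably come from partial ones, where growth can be about fourfold richer in established silencing genes. Support for that figure is limited, so compare both rankings using your familiar genes. Then tag candidates whose deletions pass PCR and at least double native centromeric transcripts.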